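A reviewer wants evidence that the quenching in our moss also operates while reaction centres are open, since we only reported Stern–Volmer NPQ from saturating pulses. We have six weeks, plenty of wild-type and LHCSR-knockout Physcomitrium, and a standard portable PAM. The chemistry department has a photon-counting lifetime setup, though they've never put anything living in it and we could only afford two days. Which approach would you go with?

I'd use the PAM to measure Fo′, since its quenching directly reports on open centres.

- Dark-adapt about six independent cultures per genotype for 30 to 45 minutes, keeping them moist and fixed in place, and record Fo and Fm.
- Induce a range of NPQ with ten minutes at roughly 200, 500 or 1,000 µmol photons m⁻² s⁻¹.
- Record Fm′, then Fo′ under a few seconds of far-red with the actinic off, and follow both through recovery. Check that stronger far-red lowers Fo′ no further.
- Built-in far-red can brighten some PAMs' measuring light, hiding quenching. Toggle it on an inert fluorescent standard and divide Fo′ by the on/off ratio.
- Plot (1/Fo′ − 1/Fo) against (1/Fm′ − 1/Fm). The slope estimates the ratio of open to closed quenching, which can be below one, although PSI fluorescence biases it. Cross-check the slope by regressing Fm/F′ − 1 on Fm/Fm′ − 1 with centres reopened, reading F′ just before each pulse so NPQ barely relaxes between them.

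Reversible Fo′ quenching that is largely absent in the knockout should answer the reviewer. Avoid software-calculated Fo′, which assumes your conclusion. I'd only book the lifetime setup if the reviewer insists, since keeping centres open there could take both days.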